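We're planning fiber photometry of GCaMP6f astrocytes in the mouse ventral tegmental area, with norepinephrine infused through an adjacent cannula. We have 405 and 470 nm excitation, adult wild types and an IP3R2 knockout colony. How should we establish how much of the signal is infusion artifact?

You need a condition with no true response, and a single-gene deletion can look like one. Where sister proteins remain, though, subtracting the mutant can subtract biology too.

In slices from this region, most IP3R2 knockout somata can still answer 10 μM norepinephrine, probably through other IP3 receptors, with a sustained rise about a third the size of wild-type peaks. If that holds in vivo, which needs testing, you would overestimate the artifact and underestimate the response.

Estimate artifact from vehicle infusions and the 405 nm reference. Then confirm that norepinephrine exceeds vehicle in your wild types, since even slice results vary between labs for unknown reasons. Only then add knockouts, as an experimental group with their own vehicle trials. Use a pre-infusion baseline, and compare height, area and time course without assuming that their trace represents zero.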